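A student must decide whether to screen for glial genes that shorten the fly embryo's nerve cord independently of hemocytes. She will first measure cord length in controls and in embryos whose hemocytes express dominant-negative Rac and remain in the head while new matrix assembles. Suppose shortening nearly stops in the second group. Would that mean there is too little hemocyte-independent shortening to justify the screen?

**Which detail matters most?** The hemocytes are still in the head, where they can continue secreting and signaling.

**How does that change the reading?** Trapping can impair shortening more than removal does. Cords without any hemocytes still shorten somewhat, so near arrest can exaggerate the need for these cells.

**What should decide the screen?** She should measure shortening in srp^AS embryos and age-matched controls, confirming that the mutants lack hemocytes in both head and cord. She should then judge the screen by the shortening that remains in those mutants.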